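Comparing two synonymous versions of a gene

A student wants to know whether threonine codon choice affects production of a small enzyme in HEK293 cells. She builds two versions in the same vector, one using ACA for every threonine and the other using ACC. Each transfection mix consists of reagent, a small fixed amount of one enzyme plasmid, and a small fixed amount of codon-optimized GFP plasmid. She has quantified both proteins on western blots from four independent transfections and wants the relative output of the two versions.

Divide each enzyme signal by the GFP signal in its lane. Then divide the ACC ratio by the ACA ratio within each experiment, and report the average and spread.

This calculation becomes unsafe when a scarce tRNA is overexpressed, because the added tRNA can raise even an optimized GFP that nearly lacks its matching codon. Such experiments call for normalization to total protein, with GFP treated as another outcome. Here, the mixes contain no tRNA gene, and both versions draw on the cells' native supply. GFP can serve its ordinary purpose of correcting for delivery.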